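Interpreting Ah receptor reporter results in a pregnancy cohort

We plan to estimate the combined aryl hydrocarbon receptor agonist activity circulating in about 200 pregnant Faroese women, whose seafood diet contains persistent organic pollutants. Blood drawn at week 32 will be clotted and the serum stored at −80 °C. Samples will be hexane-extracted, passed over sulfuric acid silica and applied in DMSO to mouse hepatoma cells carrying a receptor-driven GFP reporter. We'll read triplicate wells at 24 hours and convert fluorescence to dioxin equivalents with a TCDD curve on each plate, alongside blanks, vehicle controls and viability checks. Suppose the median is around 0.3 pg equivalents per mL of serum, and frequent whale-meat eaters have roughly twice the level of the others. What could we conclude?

The sulfuric acid silica step determines what this assay measures. Dioxins, furans and dioxin-like PCBs survive it, whereas most polycyclic aromatic hydrocarbons and dietary or endogenous agonists, such as indoles, are destroyed or retained. Many polar ligands will already have been left behind by the hexane. This matters because those compounds can account for much of the activity in whole serum, and they need not track whale consumption.

You could therefore conclude that persistent, acid-stable dioxin-like activity is about twice as high in frequent whale-meat eaters, consistent with dietary pollutant exposure. Assuming roughly 8 mg of lipid per mL in late pregnancy, the median corresponds to roughly 40 pg equivalents per gram of lipid, which is plausible. Adjusting for lipids, age and parity would strengthen the dietary link.

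You could not call 0.3 pg/mL the combined circulating activity, or say that total activity doubles. Report it as the persistent fraction, and if the total remains your aim, test unextracted aliquots alongside the extracts.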